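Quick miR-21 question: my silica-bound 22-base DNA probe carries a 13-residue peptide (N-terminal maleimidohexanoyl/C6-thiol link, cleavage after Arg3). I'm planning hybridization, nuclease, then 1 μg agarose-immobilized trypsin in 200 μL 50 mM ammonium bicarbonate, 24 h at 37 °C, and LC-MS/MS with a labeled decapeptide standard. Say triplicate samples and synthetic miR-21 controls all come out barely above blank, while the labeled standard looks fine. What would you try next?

Since synthetic miR-21 fails too, sample quality is an unlikely explanation. The healthy standard shows that peptide recovery and detection work, but it is already the cleavage product, so it says nothing about release from the beads.

Immobilized trypsin is designed for dissolved proteins that diffuse into the agarose pores. Your substrate is fixed to silica on a tether roughly 10 nm long, while the enzyme is fixed mostly inside beads tens of micrometres across. The two can meet only where particles touch, which is a tiny fraction of either surface. Even 24 hours of mixing will not compensate, and traces of leached enzyme or shed probe would give just the sort of marginal signal you describe.

The neighbouring DNA could also hinder cleavage after Arg3. However, the hexanoyl and C6 linkers plus two residues provide a flexible spacer, and hindrance would have to be nearly complete over a full day to explain this result. It might slow soluble trypsin somewhat, but I would not redesign the probe for it. Failed hybridization or excessive nuclease digestion could also flatten the signal, although neither is needed to explain a digestion in which enzyme and substrate barely meet.

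I would next use soluble sequencing-grade trypsin, starting with about 1 μg in the same 200 μL of ammonium bicarbonate at 37 °C, with mixing, and sampling at 2 hours and overnight. Spin out the silica, acidify the supernatant and analyse it with the labeled standard. Alongside, compare soluble and immobilized trypsin on probe beads that have seen no nuclease. I expect strong reporter release with the soluble enzyme and very little with the agarose form. If soluble trypsin releases reporter from those beads but the miR-21 controls remain low, move on to hybridization and nuclease dose. If neither form works, check probe loading and digest the free conjugate.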